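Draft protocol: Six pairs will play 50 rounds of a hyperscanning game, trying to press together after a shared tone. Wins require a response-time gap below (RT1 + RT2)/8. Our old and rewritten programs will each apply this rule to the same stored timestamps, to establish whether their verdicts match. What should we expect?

Comments: This score can rise for incidental reasons, much as a cell's gene signature score can be lifted by poorly matched control genes. Players who merely race can win, because quick reactions are similar. Evidence is mixed, so coordination studies should check for this and consider a smooth speed penalty.

That misleads only when wins are read as coordination. You are asking whether two programs agree, and a raced trial gives both the same numbers. Expect identical verdicts if both are correct.

1. Collect the rounds under the conventional rule.
2. Run both programs on the stored file.
3. Compare verdicts trial by trial, and trace any mismatch in the code.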